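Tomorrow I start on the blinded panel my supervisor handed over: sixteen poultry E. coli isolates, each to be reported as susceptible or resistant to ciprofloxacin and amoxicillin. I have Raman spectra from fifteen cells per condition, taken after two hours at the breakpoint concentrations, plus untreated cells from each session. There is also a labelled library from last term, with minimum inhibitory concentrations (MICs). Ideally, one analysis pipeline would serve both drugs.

What must that pipeline cope with? Ciprofloxacin tends to move cells one way, so a mean spectrum might do. Success there would tell me little about amoxicillin, which near the MIC can leave three groups: nucleic acids up and protein down, the mirror image, and no change. Their mean lands close to the control, and I could wrongly write "resistant". No single plane divides the outer groups from the inner one, either.

I'll therefore decide cell by cell and combine only the decisions. My input will be dᵢ = xᵢ − mean(controls), using corrected, normalised spectra and controls matched by strain and day. Each drug gets its own radial-kernel support vector machine, which learns "effect" from susceptible library cells at inhibitory doses and "no effect" from their untreated partners.

With fifteen cells, eight carry the vote. I'll write susceptible when "effect" carries the susceptible breakpoint, and resistant when "no effect" carries the resistant one. Anything else gets retested.

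I don't know how much this beats averaging. Before touching the panel, I'll run both on identical library folds split by day.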